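Every normalization makes an assumption about how its reference behaves, and a wrong assumption can produce an effect or conceal one. In urine analysis, concentrations are divided by osmolality to allow for water intake. A signal that stays constant while osmolality falls to a quarter will seem to quadruple, although nothing about it has changed.

In skin research, the shaded face of a mouse ear may serve as the control for the face given ultraviolet light. Yet its dermal melanin falls, for reasons unknown, so the comparison overstates tanning. Both errors become visible when the ratio's components are examined separately.

Worked case.

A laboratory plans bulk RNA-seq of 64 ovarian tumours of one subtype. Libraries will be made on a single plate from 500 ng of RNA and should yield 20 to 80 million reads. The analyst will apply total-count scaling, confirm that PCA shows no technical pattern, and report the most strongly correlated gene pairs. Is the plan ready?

The plan divides by a varying quantity without asking whether each numerator follows it. Any mismatch will survive as a trend. Library size corresponds to osmolality or the shaded face, and a sluggish gene to the undiluted signal. Two such genes will correlate too positively, while pairing one with a gene that outpaces library size pushes the correlation down. The report could thus include false pairs and omit real ones.

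A step is missing. Many genes' counts are not proportional to library size, and PCA cannot exclude this. A single plate may lessen the errors, but gives no guarantee. After scaling, calculate every gene's Spearman correlation with log library size. If about 95% lie within ±0.25 and the reported genes show no trend, proceed. Otherwise correct gene-wise, using RUV-III with averages of the three largest and three smallest libraries as pseudo-replicates, or regression on log library size. Check that known co-expression survives, and rank the pairs afresh.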